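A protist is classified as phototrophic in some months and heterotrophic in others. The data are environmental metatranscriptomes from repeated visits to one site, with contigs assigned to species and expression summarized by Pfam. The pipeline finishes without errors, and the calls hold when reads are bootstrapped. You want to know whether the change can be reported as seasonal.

The most important check is to rebuild the species bins with another reference database. A bin collects only transcripts resembling its reference, so the classifier reads reference gaps as absent expression. This can produce a seasonal pattern or remove one, and every bootstrap replicate carries the same bias.

1. Select two or more databases, such as EukProt and PhyloDB. Confirm that they cover your species, and add transcriptomes for missing local taxa. Record shared sources, since these weaken the value of agreement.
2. Search the predicted proteins against each one separately, keeping settings fixed. Best hits above 90% identity are a reasonable but unvalidated starting point.
3. Make a Pfam profile for every species, sample and database. Retain the model's features, set missing ones to zero and use the scaler fitted to the training data. Classify only profiles that satisfy its completeness rule, for example more than 800 expressed Pfams.
4. For months with several samples, take the majority call within each database.
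5. Plot the calls next to each other, marking insufficient data differently from disagreement. Label any switch confined to one database as unresolved, and investigate by comparing the bins' contigs and detected features.
6. Add up transcripts per million by KEGG pathway in each bin. Follow photosynthesis and carbon fixation against digestion, fatty acid degradation and autophagy. Phototrophs also use catabolic pathways, so these only hint at feeding.
7. Compare even matching calls with the pathways and known biology. Both databases can be wrong, and a species never called mixotrophic may still be a mixotroph.

Report a predicted shift only if it withstands the database change and matches the pathways. Confirm it by measuring feeding.

Evidence for this problem is narrow. It does not establish how often calls reverse, which database is better or whether pooling helps, so run the comparison for your own species.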